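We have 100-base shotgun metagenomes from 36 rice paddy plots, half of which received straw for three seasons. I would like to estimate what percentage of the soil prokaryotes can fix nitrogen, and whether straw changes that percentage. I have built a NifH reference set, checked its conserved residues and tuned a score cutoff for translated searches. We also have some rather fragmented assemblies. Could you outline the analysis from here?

The most valuable change is to count nifD and nifK alongside nifH. Your residue checks validate the references, but each read covers only about 33 amino acids and may come from a protein that does something else. If fixers are scarce, such matches can inflate a marker as much as tenfold and conceal or invert the straw effect. Required partners should be equally abundant, so they provide a check on each other.

1. Confirm that the three genes co-occur in relevant reference genomes, and record each gene's mean copy number per carrier. Some organisms have extra nifH copies.

2. Run a separate search for each. For every plot, calculate prevalence as (hits ÷ gene length ÷ mean copies per carrier) ÷ S, where S is the mean of hits ÷ length over several universal single-copy genes.

3. Compare the three values within each plot. Their ratios should be close to one. Counting error and the spread among your single-copy genes provide a rough tolerance.

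4. List best-hit taxa for each gene, with and without straw. Distrust any lineage that is plentiful for one gene and absent for another, and recalculate from those represented in all three.

5. Examine whichever gene runs high, which need not be nifH. Raise the identity cutoff, search its doubtful reads against a general protein database, look for pileups on one segment, and inspect neighboring genes on your contigs. A correction that works will draw the three estimates together.

6. Test the straw effect gene by gene, and claim it only if all three agree. Two are insufficient, since both may attract reads from the same suspect lineages.

7. If a gap remains, publish all three estimates and lean provisionally toward the lower ones with sensible taxonomy. False matches are only the likely explanation, so also check whether your lowest gene lacks references from paddy lineages.

Agreement will support the genetic capacity for fixation. Measuring actual fixation requires an activity assay.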